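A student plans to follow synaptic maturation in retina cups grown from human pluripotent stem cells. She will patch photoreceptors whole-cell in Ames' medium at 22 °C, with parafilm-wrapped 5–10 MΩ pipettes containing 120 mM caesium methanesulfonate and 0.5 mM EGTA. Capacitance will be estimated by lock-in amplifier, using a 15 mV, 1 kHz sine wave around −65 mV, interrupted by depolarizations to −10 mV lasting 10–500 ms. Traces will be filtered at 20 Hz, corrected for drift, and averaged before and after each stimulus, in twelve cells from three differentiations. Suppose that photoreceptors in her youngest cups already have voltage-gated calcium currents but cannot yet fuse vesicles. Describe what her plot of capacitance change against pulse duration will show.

The plot will be essentially flat, scattered around zero from 10 to 500 ms. Capacitance rises when vesicles add membrane, and calcium entry without fusion adds none.

Could conductance changes mimic a jump? That would require a substantial change persisting into the measurement window and leaking into the capacitance signal. Here she measures at −65 mV, where calcium channels close within milliseconds, and caesium suppresses potassium currents. A correctly phased lock-in largely separates any slower tail conductance from capacitance, and series resistance is unlikely to step with each pulse. Any brief blip on repolarization will therefore not resemble the sustained, saturating increase expected from cells that can release vesicles.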